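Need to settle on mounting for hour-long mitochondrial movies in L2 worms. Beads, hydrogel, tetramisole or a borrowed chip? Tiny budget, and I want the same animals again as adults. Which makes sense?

I'd use beads, which are cheap, avoid drug effects on transport and allow recovery. Make fresh 10% agarose pads in M9, add 0.25 to 0.5 µl of 0.1 µm polystyrene beads (2.5% suspension), and lower the coverslip without sliding it. Limit drying with a little petroleum jelly at the edges, leaving an air gap.

To recover a worm, run M9 under the coverslip, lift it gently and pipette the animal onto its own seeded plate. Rinsing the tip in 0.01% Triton stops larvae sticking, and mounting one per pad preserves identity.

L2s are harder to hold than adults and an hour is demanding, so try five to ten first with your real illumination. Compare transport in the first and last ten minutes, and check that they reach adulthood alongside unmounted siblings. If they wriggle, use less liquid. If transport fades, reduce the light and admit more air.

Should that fail, I'd rank the alternatives this way:

- The borrowed chip is best for repeated imaging and gentle recovery, provided it is sized for L2s and comes with its pressure equipment.
- Pluronic F-127 hydrogel, at about 25 to 30%, is inexpensive and releases worms on cooling, but may allow too much movement for tracking.
- Tetramisole comes last, because an hour's exposure can affect both transport and recovery. Its active component, levamisole, can set more touch neuron mitochondria moving while slowing anterograde runs. That is less certain in L2s, so check against drug-free siblings if you use it. It is more defensible for morphology alone.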